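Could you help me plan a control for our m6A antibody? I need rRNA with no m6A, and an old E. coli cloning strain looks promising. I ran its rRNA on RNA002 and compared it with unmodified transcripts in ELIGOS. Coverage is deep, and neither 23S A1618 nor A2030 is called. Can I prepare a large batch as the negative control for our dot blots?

Hold off, because that RNA may retain about half its m6A. Judge each site by whether wild type gives a call there. A2030 normally does, so its absence suggests reduced RlmJ methylation. A1618 is normally missed even when methylated, so its status is unknown. Laboratories report mixed results, so verify this by processing the parent identically. Then test both positions with SELECT or oligonucleotide mass spectrometry before scaling up. If either retains m6A, use your unmodified transcript as the negative control.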